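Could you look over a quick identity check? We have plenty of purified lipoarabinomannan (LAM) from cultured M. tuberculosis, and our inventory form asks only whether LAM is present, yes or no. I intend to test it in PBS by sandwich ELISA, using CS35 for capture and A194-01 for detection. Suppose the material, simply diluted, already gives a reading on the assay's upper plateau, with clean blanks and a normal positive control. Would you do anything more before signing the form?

No, that result would be enough to sign.

Extra preparation earns its place when the amount of LAM needed matters, as when you are stretching a scarce standard. With this antibody pair, purified LAM in buffer saturates the assay at about eight to ten times lower concentration once it has been deacylated in 0.25 N NaOH. Leaving it native therefore costs signal on the rising part of the curve.

In the case you describe, the native material is already at the top of the curve, you have plenty, and the form wants only a yes or a no. Base treatment would add incubation, neutralization, desalting and a recovery measurement, and you would tick the same box at the end.

Run the ordinary sandwich. Coat with CS35, block, add the diluted sample in replicate wells, and detect with A194-01, keeping the buffer blanks and positive control on the same plate. If the plate reads as you suppose, record that LAM is present and return the stock to storage untreated.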